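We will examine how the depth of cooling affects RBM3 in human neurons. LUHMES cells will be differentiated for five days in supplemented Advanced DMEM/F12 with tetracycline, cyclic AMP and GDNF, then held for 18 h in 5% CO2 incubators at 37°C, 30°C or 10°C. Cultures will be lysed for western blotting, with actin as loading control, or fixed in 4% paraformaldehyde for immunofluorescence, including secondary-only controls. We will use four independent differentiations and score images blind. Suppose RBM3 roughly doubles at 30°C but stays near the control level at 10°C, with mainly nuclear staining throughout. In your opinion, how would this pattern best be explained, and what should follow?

RBM3 induction requires active gene expression. Moderate cooling favours productive splicing of its transcript while leaving enough translation for protein to accumulate. At 10°C, transcription and translation slow drastically, as does degradation, so the existing protein should persist near its starting level.

If that reading proved wrong despite clean controls, the likeliest unseen step would be cell death during cooling, since neither actin normalisation nor secondary-only staining measures viability. Yet cancelling a true doubling would require roughly half the cells to lose their RBM3 while retaining actin, or selective loss of the responders. That should leave conspicuous detachment, condensed nuclei or many unstained cells. Retained nuclear staining and control-like protein levels make it unlikely, although some cold injury to neurites is plausible.

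The medium will also be more acidic at 10°C because more CO2 dissolves. The shift should be roughly 0.2 to 0.3 pH units, a small influence on protein synthesis beside a 27-degree temperature drop.

The pattern is therefore best explained by an active cold-shock response at 30°C that cannot proceed at 10°C, with no major relocation of RBM3. The next step is to measure RBM3 mRNA and puromycin incorporation at each temperature, then follow cultures moved from 10°C to 30°C or 37°C, with a viability stain alongside. Synthesis should be minimal at 10°C and resume on warming, with RBM3 rising in surviving cells at 30°C.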